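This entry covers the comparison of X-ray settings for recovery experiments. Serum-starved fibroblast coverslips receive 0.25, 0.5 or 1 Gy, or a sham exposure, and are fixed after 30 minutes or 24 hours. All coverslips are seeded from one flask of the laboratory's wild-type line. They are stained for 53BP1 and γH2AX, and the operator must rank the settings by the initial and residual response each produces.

These images arise because cells build visible signaling assemblies around double-strand breaks. Counts can misrank different genotypes when one loses its signal without rejoining its DNA, and such comparisons need a physical break assay on each line. Here, every coverslip has the same wild-type signaling machinery, so ordinary counting is appropriate.

1. Stain each run together and keep the microscope settings fixed, so that differences reflect the exposure.
2. Code the slides and count foci per nucleus with one threshold, because faint spots invite subjective calls.
3. Record apoptotic and uniformly bright nuclei separately, since their staining cannot be resolved into individual breaks.
4. Subtract the time-matched sham mean, because unexposed cells also contain some foci.
5. Rank the settings at each time across three independent runs. Leave indistinguishable values tied, as late counts may all approach background.
6. Report the result as excess foci per nucleus. Neutral comets would add little, because these doses generally fall below their useful range and no genotypes are being compared.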